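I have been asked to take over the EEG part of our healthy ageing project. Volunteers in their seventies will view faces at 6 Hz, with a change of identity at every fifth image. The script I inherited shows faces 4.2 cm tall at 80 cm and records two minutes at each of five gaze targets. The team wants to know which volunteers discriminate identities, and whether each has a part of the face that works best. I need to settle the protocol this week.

I should make the faces at least 6.7° tall, which is 9.4 cm at our distance. The present ones span 3°. Keeping all features near the fovea sounds helpful, but it sharply weakens the identity response without evidently making gaze irrelevant. At this recording length, only about one young adult in seven would be significant at all five targets. I could easily blame age for a problem caused by the display. Detection levels off near 6.7°.

For planning, p^k conservatively estimates the share passing all k conditions at a per-condition rate p. Small faces give 0.6^5, or about 8%, while adequate ones give 0.85^5, or about 44%.

I will test each eye, just below the nasion, the nose and the mouth. If time allows only one target, I will use the one below the nasion, a tentative choice that still misses roughly 15% of people.

For analysis, I will choose harmonics of the 1.2 Hz identity change from the group spectrum, excluding multiples of 6 Hz. For each person and target, I will sum spectral segments centered on those harmonics and pool occipitotemporal electrodes. Noise comes from about 20 neighboring bins, omitting the adjacent and two most extreme ones. Detection requires z = (target amplitude − noise mean)/noise SD to exceed 1.64. The 6 Hz response only confirms visual synchronization, since it survives even with undersized faces.

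I will examine preferences only if most volunteers pass everywhere. A target then counts as preferred when its baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations. I will confirm it in another recording, because noise can mimic a preference, and retest apparently weak discriminators at other targets.

These rough expectations apply to young adults whose gaze was not tracked, so I will pilot with older volunteers and record longer if detection is poor.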